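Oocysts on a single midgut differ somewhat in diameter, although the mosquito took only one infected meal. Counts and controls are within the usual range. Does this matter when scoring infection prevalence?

No, it doesn't matter for prevalence. Oocysts from a single meal normally differ in size, because ookinetes cross the midgut at different times and the oocysts then grow at different rates. With counts and controls in their usual range, there is nothing to fix.

Score a mosquito as positive if it has at least one clearly identified oocyst, whatever the diameter. Prevalence is the number positive divided by the number of fed females whose midguts you could read. Report oocysts per midgut separately as intensity, stating whether zeros are included.

A few habits keep the scoring consistent:

- Dissect on the same day after feeding in all groups, usually day 7 or 8 for P. falciparum or around day 10 to 12 for P. berghei.
- Scan the whole gut and focus through both walls, since a lone small oocyst is easy to miss.
- Confirm doubtful objects at 400 times magnification, looking for a distinct round wall and pigment, or fluorescence in a reporter line. An uninfected gut is a useful comparison.

Size would only be worth measuring if you were studying growth, or if one treatment group had consistently smaller oocysts. In that case, check the salivary glands later too, as equal oocyst prevalence need not mean equal sporozoite production. Otherwise, carry on scoring as you are.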